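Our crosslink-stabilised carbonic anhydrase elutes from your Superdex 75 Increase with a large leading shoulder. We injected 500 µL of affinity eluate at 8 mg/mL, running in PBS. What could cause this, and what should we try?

My best bet is covalent dimer, formed when the crosslink joins two molecules. Next come noncovalent aggregates, then contaminants from the affinity step. Assuming a 10/300 column, 4 mg is reasonable, but 500 µL is the upper recommended volume and can blur a dimer peak into a shoulder.

Run boiled fractions from across the peak on SDS-PAGE, with and without reductant, beside the parent. For a 30 kDa anhydrase, a 60 kDa band surviving reduction suggests intermolecular crosslinking, while one that disappears indicates disulfides. Monomer alone suggests noncovalent association, and unrelated bands suggest contaminants. Also inject 100 µL at 1 mg/mL. A smaller proportion of early material points to reversible association.

For covalent dimer, lower expression if the link forms in cells, or crosslink at about 10 µM if it forms in vitro. If your link joins cysteine to chloroacetamido-, acrylamido- or vinylsulfonamido-phenylalanine, His tagging with nickel purification may promote oligomers, so compare an untagged construct purified by ion exchange. Unwanted disulfides should respond to 1 mM TCEP. For aggregates, try 2 mg/mL in 20 mM HEPES, 300 mM NaCl, pH 7.5, and spin before loading. Ion exchange is the fallback, especially for contaminants. If a standard protein also fronts, clean the column and check its bed.

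Your present batch is probably usable. Run 100 to 200 µL portions, pool the centre and trailing side of the main peak, and reinject a little the next day to confirm that it stays monomeric.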